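A hasty reader, seeing little change in secretion from electroporated mast cells, would call the introduced gene inactive. But the well includes cells that never received it, and their normal output dilutes its effect. Brief antibiotic selection enriches the carriers and can expose the difference.

The same reader might take unedited DNA barcodes in a zebrafish signalling recorder to mean that no signal arrived. Yet recording must first be unlocked by heat and a drug, and one shock probably unlocks few cells. Repeated pulses yield far more editing.

Both mistakes turn a gap in a tool's coverage into a lack of biological activity. Try this case.

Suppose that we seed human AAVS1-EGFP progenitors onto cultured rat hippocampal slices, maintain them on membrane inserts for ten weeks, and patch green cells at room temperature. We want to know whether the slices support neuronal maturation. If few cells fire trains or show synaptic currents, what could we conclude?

Again, a tool is presumed to cover everyone, and what it misses could change the verdict.

| Part | Mast cells | Zebrafish | Slice culture |
|---|---|---|---|
| Tool | Plasmid | Heat and drug | EGFP |
| Missed cells | Untransfected | Unswitched | Any dark human neurons |
| Underestimate | Gene's effect | Signalling | Possibly maturation |

We might wrongly reject a useful culture system. Selecting harder for green cells would not help, because the missed cells are ones we need to measure.

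In mouse cortical grafts, human progenitors can silence EGFP as they become neurons, even at AAVS1. Recording only green cells may then miss mature neurons and understate connectivity. The evidence is limited, and in slice culture this remains a possibility to test. Find cells positive for human nuclear antigen and NeuN before looking at EGFP, then score their unamplified fluorescence against what is visible at the rig. If many are dim or dark, patch such cells and verify their identity through dye fills. Meanwhile, conclude only that the reporter-positive cells appear immature.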